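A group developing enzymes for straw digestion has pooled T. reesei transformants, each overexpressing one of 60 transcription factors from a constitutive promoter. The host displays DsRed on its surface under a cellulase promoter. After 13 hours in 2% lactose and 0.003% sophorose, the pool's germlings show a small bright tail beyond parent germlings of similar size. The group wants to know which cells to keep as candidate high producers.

Let reporter output be roughly the smaller of two rates: T, the rate that transcription supports, and C, the cell's capacity to build and process protein. Brightness then follows min(T, C), accumulated over time.

Early in induction, T is presumably below C, so brightness follows T. A change in glycosylation, degradation or metabolism that raises only C would stay invisible until secretion became heavy. Such libraries call for about 72 hours of induction, followed by sorting protoplasts, which remain fluorescent.

This library, however, varies transcription factors. They act on T, which germlings already report, and the tail beyond the parent agrees with that. Longer induction and wall digestion would add days and cost about two-thirds of the sorted cells, with no evident need.

The group should therefore sort the 13-hour germlings as usual. They should gate on single germlings of comparable size, collect the brightest beyond the parent into separate wells, and let them sporulate. Since this model is only a sketch, they should confirm day-five endoglucanase per unit of mycelial protein against a marker-matched parent.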